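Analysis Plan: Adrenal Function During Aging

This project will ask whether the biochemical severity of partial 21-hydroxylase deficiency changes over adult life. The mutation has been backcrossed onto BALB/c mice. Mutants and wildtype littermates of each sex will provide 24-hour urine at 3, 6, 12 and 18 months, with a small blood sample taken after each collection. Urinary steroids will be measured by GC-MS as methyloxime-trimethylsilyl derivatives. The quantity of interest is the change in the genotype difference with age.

Outcomes. The intended primary outcome is daily excretion of trihydroxylated tetrahydroprogesterone, with the three added groups provisionally placed at 6, 11 and 16. Lacking adrenal CYP17A1, adult mutants accumulate progesterone, which mice hydroxylate extensively. Targets borrowed from human pathways carry too few hydroxyls to capture this marker, which serves in both sexes. Pregnanediol will remain exploratory. Tetrahydrocorticosterone will be a supporting outcome in females only, as even unaffected males are expected to have no detectable signal.

Peak discovery. At every age, we will acquire full scans and contrast genotypes separately by sex. No peak will be discarded for lacking a library entry. Existing support is confined to a single background and age, so it cannot be assumed to cover these animals.

Assignment. We will seek a mutant-enriched C21H34O5 compound of nominal mass 366. Derivatization adds 29 per ketone and 72 per hydroxyl, so one ketone and four hydroxyls predict m/z 683, with fragments at 652 and 562. These values will only guide the search. Retention index and the complete spectrum will be used to distinguish the candidate from isomeric tetrahydrocortisol.

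Measurement. Quantifier and qualifier ions will come from the measured spectrum. Responses will be normalized to an internal standard and scaled to collection volume. In the absence of an authentic standard, we will report semiquantitative values and a tentative structure, with stereochemistry unspecified.

Validation. Cutoffs will be derived for each sex and age, evaluated in genotyped mice not used to set them, and checked against plasma progesterone. If the candidate does not separate genotypes, we will report this and examine other enriched peaks as exploratory outcomes.

Modeling. Within each sex, log excretion will be modeled on genotype, age and their interaction, with a random intercept for each mouse. Because aging may alter steroid metabolism itself, a trend will be interpreted as changing severity only if plasma progesterone agrees.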